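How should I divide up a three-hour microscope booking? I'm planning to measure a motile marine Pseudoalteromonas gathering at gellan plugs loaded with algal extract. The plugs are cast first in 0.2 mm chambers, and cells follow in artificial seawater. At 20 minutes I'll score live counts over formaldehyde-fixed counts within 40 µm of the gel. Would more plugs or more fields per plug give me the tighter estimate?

Best answer: Before allocating replicates, look at where the bottom of your fraction comes from. It is a count of inert particles in a thin zone against a wall. Fluid in such zones can stay behind when the rest is replaced, and without motility, particles of that size seep in very slowly. Any resulting shortage recurs in every replicate.

Your fixed cells might be almost absent from those 40 µm while live ones enter freely. The score would be both inflated and erratic, with one or two stray cells changing it severalfold. More sampling would only refine a wrong number.

Non-swimming E. coli can show an empty band and then a plateau beside agarose, probably from this sort of stagnant layer. That isn't established for your organism or gel, so spend the first few minutes loading fixed cells around a seawater-only plug. A gap due to loading should show immediately, and live cells should swim into it.

Give the remaining time to a swimming baseline and independent plugs: live cells with about four extract plugs and four seawater-only plugs, taking two fields on opposite sides of each. Stagger the loading so that all are imaged at 20 minutes. Use 10 µm bins from the gel boundary, normalise to the distant plateau, and score extract against seawater, treating each plug as one replicate.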